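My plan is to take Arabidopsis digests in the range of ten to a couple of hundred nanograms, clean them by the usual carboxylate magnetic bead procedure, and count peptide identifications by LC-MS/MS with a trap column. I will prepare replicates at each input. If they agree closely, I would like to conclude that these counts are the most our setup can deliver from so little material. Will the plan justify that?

It won't. Close replicates would show that my preparation is repeatable, but they could all be losing the same peptides. At nanogram inputs, plain SP2 gives fewer identifications than digest that was never cleaned.

Adding an unprocessed control would expose that loss, but I couldn't call that count the maximum either. SP2 with a little mixed-length polyethylene glycol (PEG) added beforehand gives more identifications and signal than unprocessed digest. At 10 ng, the margin in identifications is around a tenth with 0.1% PEG. Reduced adsorption is the probable reason, though my decision doesn't depend on it. The important omission from my design is a PEG condition.

To fix that, I need a 2% aqueous stock with equal shares of PEG 200, 400, 600, 3000, 4000 and 8000. At each input I'll split one digest four ways, leaving one part unprocessed and making the others up to 15 µL with no PEG, 0.01% or 0.1%. Those three receive 6 µL of beads at 50 µg/µL and 399 µL of acetonitrile, followed by two 500 µL acetonitrile washes and two 54 µL elutions in 2% acetonitrile. All four will have 0.001% PEG 20,000 in the final vial. Then I'll compare counts, signal and peak widths on the same gradient, keeping the trap because some PEG survives.

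I can leave out 1% PEG, since the net identification gain vanishes there at 250 ng. SDS doesn't earn a place either. At 10 ng on a 15-minute gradient, 0.1% leaves a small loss, and 1% broadens peaks and costs about three quarters of identifications.

I'll run the four conditions, settle on the least PEG that gives the full benefit with normal peaks, and report that count as the depth achieved with that preparation.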